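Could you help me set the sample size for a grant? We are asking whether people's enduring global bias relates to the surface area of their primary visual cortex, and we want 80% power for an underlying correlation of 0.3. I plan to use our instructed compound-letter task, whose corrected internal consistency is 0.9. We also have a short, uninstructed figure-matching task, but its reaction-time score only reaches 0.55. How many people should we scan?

Settle the task first, because it could nearly halve your scanning bill. Only the lasting part of a score serves your question, and internal consistency also counts temporary states. Instructed-letter bias typically retests around 0.3-0.4. Matching can reach 0.6-0.7, even using reaction times, and your 0.55 comes from too few trials to exclude that.

1. Treating anatomy as error-free, calculate the expected observed correlation as r = 0.3 × √retest.
2. For a two-sided 5% test, use N ≈ (2.8/atanh(r))² + 3. Entering 0.9 as retest suggests about 95 people. A realistic 0.35 for letters requires about 250, while 0.65 for matching requires about 130.
3. Pilot two sessions before committing, since the matching forecast is tentative. Mix roughly 32 free-choice and 32 single-match trials, bootstrap participants, and recalculate N across the retest interval.
4. Name matching bias in your hypothesis if you switch. It barely correlates with instructed-letter bias, so the two answer different questions.

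I would budget for matching. If your theory specifically concerns directed attention, fund the larger sample, because extra letter trials will not stabilize the score.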